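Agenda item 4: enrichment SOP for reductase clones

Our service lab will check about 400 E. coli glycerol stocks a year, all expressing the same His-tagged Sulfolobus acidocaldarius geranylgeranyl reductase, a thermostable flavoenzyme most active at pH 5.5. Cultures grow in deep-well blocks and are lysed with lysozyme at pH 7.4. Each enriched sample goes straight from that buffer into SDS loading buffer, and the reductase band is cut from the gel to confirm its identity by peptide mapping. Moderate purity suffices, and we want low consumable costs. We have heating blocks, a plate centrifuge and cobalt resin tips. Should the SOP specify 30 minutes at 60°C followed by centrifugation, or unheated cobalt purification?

The sample only has to supply a recognisable gel band containing enough reductase for peptide mapping. Activity, flavin occupancy and native structure are all lost in SDS, so heating is acceptable provided the polypeptide stays intact and soluble while much of the host protein precipitates.

The main question is whether thermostability holds at pH 7.4, nearly two units above the activity optimum. That optimum describes catalysis, however, and is not a limit on folding. Sulfolobus acidocaldarius grows at about 75°C with a cytoplasm only mildly acidic, so 60°C in near-neutral buffer should leave a reasonable margin. Some flavin might dissociate, but this matters only if the protein then aggregates extensively, and even partial recovery from an expressing culture should give enough for a band. Since every stock encodes the same protein, there is no range of variant stabilities to accommodate.

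Chemical damage is also unlikely to interfere. Half an hour at 60°C causes little deamidation or backbone cleavage, and routine peptide searches allow for minor modifications. Host proteases may act briefly during warming, but a folded thermophilic protein is a poor substrate, and the supernatant goes directly into denaturant.

Some E. coli proteins will survive the treatment, and residual lysozyme may remain. Lysozyme runs near 14 kDa, far below a reductase of roughly 50 kDa. Host proteins that do share the excised slice will add peptides without obscuring those that identify the reductase. Cobalt tips would give a cleaner lane, but that purity would not change the identification, and it would add resin, wash and elution costs to 400 samples a year.

The SOP should specify 30 minutes at 60°C followed by centrifugation, with the supernatant taken into SDS loading buffer. This is very likely to give adequate enrichment for peptide mapping at the lower consumable cost, and the existing pH 7.4 lysis buffer can stay as it is.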